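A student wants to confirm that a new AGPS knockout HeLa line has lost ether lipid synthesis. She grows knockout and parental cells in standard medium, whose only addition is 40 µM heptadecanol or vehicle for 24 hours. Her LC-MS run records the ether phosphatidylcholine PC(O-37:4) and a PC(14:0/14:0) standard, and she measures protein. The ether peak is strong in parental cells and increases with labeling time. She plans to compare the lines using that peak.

Labeled ether PC and ether phosphatidylethanolamine (PE) depend on the same peroxisomal steps, but their responses can part ways when cells receive extra fatty acid.

Question 1. When would a PC peak give the wrong impression?

It misleads during palmitate supplementation. Wild-type ether PC labeling then drops, and a beta-oxidation mutant can recover its ether PE without any gain in PC. Rescue must then be assessed with background-corrected PE(O-39:7), with PC kept apart.

Question 2. Does that concern apply to her cultures?

It does not, because she added only the labeling alcohol or its vehicle. Without a fatty acid supplement, either class reveals a synthesis defect. Her PC peak is suitable, and she can proceed as planned.

Question 3. How should she calculate and interpret the result?

She divides the marker area by the standard area, multiplies by the standard amount, and divides by mg protein. Subtracting each line's vehicle value gives net incorporation in arbitrary units. Clear incorporation in parental cells with almost none in the knockout would support loss of the pathway.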